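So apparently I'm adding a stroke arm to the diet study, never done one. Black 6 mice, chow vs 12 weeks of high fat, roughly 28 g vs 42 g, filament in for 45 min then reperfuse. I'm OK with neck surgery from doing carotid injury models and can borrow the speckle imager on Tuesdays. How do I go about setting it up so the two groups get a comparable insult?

Use the same filament and occlusion time in both groups, and match them on measured blood flow. The extra 14 g is mostly fat, so weight charts will oversize the filament. I'd start with a 0.21 to 0.22 mm silicone tip with a short coating, about 1.5 mm, which helps spare the posterior circulation. Enter through the external carotid stump and advance 9 to 10 mm from the bifurcation to gentle resistance. Leave the common carotid open throughout, since many Black 6 mice depend on it to supply hippocampus and thalamus. Tie the pterygopalatine artery to limit collateral flow, releasing it after withdrawal.

Operate on Tuesdays, alternating diets, and image through the intact skull at baseline, during occlusion and 10 minutes into reperfusion. Set inclusion rules beforehand, typically at least a 70% drop and recovery to 70% of baseline. If you need other days, use laser Doppler for every mouse, which also lets you watch as you advance.

Use about 1.5% isoflurane, keep anaesthesia time similar, and hold rectal temperature at 37°C. Obese mice have deeper necks, breathe less well supine and wake more slowly. Agree analgesic doses with your vet, since dosing by total weight can overshoot. Measure preoperative glucose, but don't correct it or adjust for it in the main analysis, because it is part of the diet effect.

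Practise on 10 to 20 mice until your infarcts are consistent, then pilot five or so per diet, ordering spare obese animals now. An open carotid may not help in every lab, or in obese mice, so check flow drop and posterior sections in both diets. Expect larger infarcts, more bleeding and more deaths on high fat. If losses are too high, shorten both groups to 30 minutes. Change tip size only if the pilot shows poor occlusion, and consider distal MCA occlusion if you need long survival and can accept a cortical lesion.

Provide warmth, 0.5 mL of subcutaneous saline once or twice daily, and each group's own diet, softened, on the cage floor. Measure oedema-corrected infarcts blind at 24 to 72 hours, and report deaths and exclusions by diet, since losing the worst obese mice can hide your effect.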